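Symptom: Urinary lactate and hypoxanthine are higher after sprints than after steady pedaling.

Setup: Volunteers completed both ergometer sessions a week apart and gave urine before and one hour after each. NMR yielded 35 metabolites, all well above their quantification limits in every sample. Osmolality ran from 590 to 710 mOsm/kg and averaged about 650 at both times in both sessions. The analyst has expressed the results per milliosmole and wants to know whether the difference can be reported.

Diagnosis: Results expressed per milliosmole can mislead when urine is much more dilute at one time or under one treatment, as happens when a harder session prompts more drinking. A value that does not dilute with the urine, such as fitted noise or a constant entered for a nondetect, then acquires a false fold change equal to baseline osmolality divided by later osmolality.

Here, osmolality averages about 650 mOsm/kg in all four groups, so that ratio is about one. The denominator cannot have produced the difference between sessions, and every concentration is within the measurable range. The usual normalization is appropriate.

Action: Keep the table as calculated, with concentration in µmol/L divided by osmolality in mOsm/kg to give approximately µmol/mOsm. Take logarithms and fit session, time and their interaction, with a random intercept for each volunteer. Adjust for testing 35 metabolites. If the interaction supports the difference, report it as a fold change with a confidence interval, and read it as a greater rise relative to total urinary solutes after sprinting.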